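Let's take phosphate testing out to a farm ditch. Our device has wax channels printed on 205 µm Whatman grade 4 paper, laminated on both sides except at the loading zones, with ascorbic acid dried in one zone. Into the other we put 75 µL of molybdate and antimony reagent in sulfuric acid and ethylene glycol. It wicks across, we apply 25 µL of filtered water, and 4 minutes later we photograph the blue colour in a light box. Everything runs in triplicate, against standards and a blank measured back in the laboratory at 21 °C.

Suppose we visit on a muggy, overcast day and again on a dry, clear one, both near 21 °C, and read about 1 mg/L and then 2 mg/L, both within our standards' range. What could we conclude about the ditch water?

If this apparent doubling were false despite good standards and tight triplicates, I would look for something that affected every field device on one day and never touched the laboratory ones.

Humidity is my first candidate, since dry air could concentrate the liquid or alter wicking. To double the reading by concentration alone, though, it would have to remove something like half the liquid in minutes. The paper is laminated except at the loading zones, and most of the liquid is a sulfuric acid and glycol mixture that holds water strongly. Uptake from muggy air should likewise be small beside the 100 µL applied. I would expect a shift of perhaps a few percent, as a rough estimate, which is far short of twofold.

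Then I wonder about sunshine. It could warm a device above air temperature or promote reduction of molybdate by glycol, adding blue that the laboratory blank would miss. The light box standardises the photograph, but cannot undo earlier exposure. Still, this would have to mimic a whole extra 1 mg/L. That is conceivable for a clear reagent bottle left in the sun, but unlikely with covered reagent and a four-minute test. Working in shade and running a field blank would cover it cheaply.

I would conclude that the sampled water really contained more dissolved reactive phosphate on the second visit, roughly twice as much, in whichever units the standards use, phosphate or phosphorus. The weather is unlikely to have produced that difference within the device. Two visits cannot tell me whether drainage, reduced dilution or sediment release caused the rise, nor establish a trend or the total phosphorus load.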